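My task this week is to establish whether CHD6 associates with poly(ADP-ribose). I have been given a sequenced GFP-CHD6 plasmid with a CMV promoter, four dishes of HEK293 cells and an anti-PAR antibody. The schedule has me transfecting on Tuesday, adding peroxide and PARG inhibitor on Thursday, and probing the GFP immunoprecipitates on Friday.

Will Thursday's cells contain enough PAR? Surplus CHD6 largely prevents its induction, and inhibiting PARG cannot save what was never synthesized. Friday's blot could be empty regardless of binding.

I will first compare whole-lysate PAR in GFP-CHD6 and GFP cells, with and without peroxide, under PARG inhibition. If induction collapses, I will offer untreated extracts biotin-PAR bound to streptavidin beads for two hours at 4°C, wash, and detect retained protein with anti-GFP. GFP-CHD4 will be my positive control, while plain GFP and biotin-only beads will reveal background sticking.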